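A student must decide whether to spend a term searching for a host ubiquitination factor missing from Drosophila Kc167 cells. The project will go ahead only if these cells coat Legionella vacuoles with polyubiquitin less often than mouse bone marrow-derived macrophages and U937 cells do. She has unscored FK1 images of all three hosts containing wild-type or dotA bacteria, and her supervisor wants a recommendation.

**1. How does she establish that she can detect recruitment in each host?**

She checks that wild type clearly differs from the dotA negative control in intact cells, at identical, unsaturated settings. If so, she scores those images. The mammalian cells usually pass, with roughly 55–80% of wild-type vacuoles positive.

**2. Why would a low count alone not justify the project?**

FK1 also stains cytosol, which can conceal rings and imitate a missing factor. Such masking is unconfirmed in Kc167 and inconsistent between labs in U937, so she must inspect her own backgrounds. An obscured positive control means recruitment cannot yet be assessed.

**3. How should she decide if bright cytosol does obscure that control?**

She gently breaks all three hosts in cold, isotonic, detergent-free buffer with protease and deubiquitinase inhibitors, spins the postnuclear supernatants onto coated coverslips, then fixes and stains. She scores at least 100 membrane-bound vacuoles per replicate, checking that macrophage scores hold and dotA stays negative. A vanishing gap undercuts the project. A lasting gap merits investigation, including timing, membrane damage, and loss of fragile vacuoles.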